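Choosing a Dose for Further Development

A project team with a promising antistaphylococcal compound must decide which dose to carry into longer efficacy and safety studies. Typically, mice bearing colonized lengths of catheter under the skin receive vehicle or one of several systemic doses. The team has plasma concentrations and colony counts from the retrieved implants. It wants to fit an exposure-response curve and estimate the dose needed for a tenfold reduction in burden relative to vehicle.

The fitted dose depends on whether the compound could reach the bacteria being counted. Intact subcutaneous tubing is not perfused, and invading tissue and immune cells obstruct its interior. Organisms sheltered there can put a floor under the counts. The curve then flattens, encouraging an excessive dose or the abandonment of a useful compound.

Generate the curve from catheters opened longitudinally before inoculation and implanted with the luminal face down, in direct contact with tissue. Use identical placement in all arms and verify it again at recovery. If existing data came from closed tubing, check access before fitting them. The size of this bias is poorly established and may differ between compounds, so test both configurations against their own controls.

For each animal, average the log10 CFU of its implants. Then calculate:

Log reduction = vehicle group mean − dosed group mean.

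Plot this against exposure and find where it reaches 1. Confirm the estimate on a separate occasion. The selected dose applies to biofilm exposed to tissue and may not clear a closed device.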